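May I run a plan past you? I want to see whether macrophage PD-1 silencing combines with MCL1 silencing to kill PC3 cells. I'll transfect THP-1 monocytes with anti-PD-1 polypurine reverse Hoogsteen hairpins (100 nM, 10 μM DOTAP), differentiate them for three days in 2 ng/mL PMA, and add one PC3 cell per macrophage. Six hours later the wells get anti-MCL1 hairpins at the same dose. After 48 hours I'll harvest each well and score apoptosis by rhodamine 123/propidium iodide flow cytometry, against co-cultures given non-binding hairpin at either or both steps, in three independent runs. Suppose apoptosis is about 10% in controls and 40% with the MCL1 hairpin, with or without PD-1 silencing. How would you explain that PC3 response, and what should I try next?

These hairpins bind a pyrimidine-rich sequence in their target gene and reduce its expression, and DOTAP delivers them to whichever cells take up the complexes. Rhodamine 123 reports mitochondrial membrane potential, while propidium iodide reports loss of membrane integrity. Neither the delivery nor the readout distinguishes a PC3 cell from a macrophage.

That matters here, because you add the MCL1 hairpin when both are in the well. Both are human and carry the target, macrophages take up lipid complexes readily, and myeloid cells often rely heavily on MCL1 to survive. Could macrophage death be large enough to explain your result? At roughly one to one, if PC3 apoptosis stayed at 10% and macrophage apoptosis rose to 70%, the whole well would read 40%. The reverse would give the same figure, as would 40% in each. PC3 growth and uneven harvesting will shift those numbers, but macrophages remain a substantial share. The non-binding hairpin controls for transfection toxicity, so it cannot account for on-target killing of macrophages.

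So I wouldn't call this a PC3 response yet. You can say that the MCL1 hairpin increases apoptosis somewhere in the co-culture. Nor can you conclude that PD-1 silencing is ineffective, since you may be killing the very cells that were meant to deliver its effect.

I'd repeat the same four conditions with CD45 staining in a compatible channel, or with the PC3 cells prelabelled with a far-red tracer. Collect floating and attached cells, exclude doublets, and score apoptosis in each population, using counting beads to get surviving PC3 numbers. Run each cell type alone with the MCL1 and control hairpins, and confirm both knockdowns. If the macrophages are dying, transfect the PC3 cells separately and wash them before combining the cultures. That will give you a fair test of whether the two treatments cooperate.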